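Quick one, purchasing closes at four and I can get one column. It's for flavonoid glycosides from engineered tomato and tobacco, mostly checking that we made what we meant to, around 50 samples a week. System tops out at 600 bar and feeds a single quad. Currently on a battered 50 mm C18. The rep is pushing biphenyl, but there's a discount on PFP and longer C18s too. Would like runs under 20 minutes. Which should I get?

Get the discounted longer C18, ideally 100 × 2.1 mm with roughly 2.7 µm core-shell particles, plus a matching guard. It separates flavonoid glycosides well and keeps elution order comparable with your old runs and most published methods.

Start at 0.4 mL/min and 40 °C, with 5 to 40% acetonitrile over 12 minutes and 0.1% formic acid throughout. That stays below 600 bar and fits within 20 minutes including washing and equilibration.

- Biphenyl is better if you already know that important isomers coelute on a healthy C18, and it works best with methanol.
- PFP can also separate positional isomers, but I'd keep it as a second column.

Your single quad can't distinguish glucosides from galactosides by mass, so add a standard of your main product to the order if possible. If a host enzyme adds the sugar, it may use another position, so get the likeliest positional isomer too and compare retention times.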